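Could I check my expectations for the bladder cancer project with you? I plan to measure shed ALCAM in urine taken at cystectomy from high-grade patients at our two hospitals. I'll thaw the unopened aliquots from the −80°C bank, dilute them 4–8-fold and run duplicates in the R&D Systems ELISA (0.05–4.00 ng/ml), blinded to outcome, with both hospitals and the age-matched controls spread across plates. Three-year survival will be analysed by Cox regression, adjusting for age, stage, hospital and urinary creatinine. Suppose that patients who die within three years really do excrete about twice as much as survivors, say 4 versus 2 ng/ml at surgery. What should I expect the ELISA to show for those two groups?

Your dilutions suit the concentrations you have in mind. Urine at 4 ng/ml gives 1.0 ng/ml in the well at fourfold dilution and 0.5 at eightfold, while urine at 2 ng/ml gives 0.5 and 0.25. Even the lowest is five times the bottom of the assay range, leaving room for patient variation.

One possible concern is that freezing and thawing could damage ALCAM or trap it in urinary precipitate. However, unopened aliquots kept at −80°C and thawed once are favourable conditions for a soluble protein ectodomain. A shared proportional loss would also preserve the ratio: losing 20% would give 3.2 versus 1.6 ng/ml. To erase the difference, recovery would have to be halved specifically in those who later died, and nothing here suggests that. Bringing the aliquots to room temperature and mixing them consistently should suffice.

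Urine also varies in water and salt content, which affects ALCAM concentration and can affect antibody binding. Your dilution reduces matrix interference, and adjusting for creatinine addresses much of the variation in hydration. These effects should add scatter, but are unlikely to cancel a real twofold difference between groups.

You should therefore expect about 4 ng/ml in those who die and 2 ng/ml in survivors after multiplying by the dilution factor, with overlap between individual patients. Higher ALCAM should correspond to a higher hazard of death, although the adjusted estimate will depend on how much ALCAM overlaps with stage and your other covariates.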